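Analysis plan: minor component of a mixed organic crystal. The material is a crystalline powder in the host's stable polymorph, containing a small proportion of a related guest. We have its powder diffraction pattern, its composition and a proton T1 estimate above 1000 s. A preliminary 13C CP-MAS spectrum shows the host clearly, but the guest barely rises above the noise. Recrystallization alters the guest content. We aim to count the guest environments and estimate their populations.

Sample preparation will matter most. Untreated powder permits fewer than seventy scans daily, so longer averaging is impractical. Dry milling with paramagnetic copper can bring T1 to about 1 s while preserving the polymorph, improving signal-to-noise roughly thirtyfold in equal time. Dissolution is unnecessary, probably because spin diffusion links interior protons to the copper.

1. Reserve some untreated powder.
2. Add 1.6 mol% anhydrous CuCl2. Its mass is sample mass × (134.45/M) × 0.016/0.984, where M is the mean molar mass.
3. Ball-mill dry at 30 Hz for 30 minutes.
4. Repeat diffraction. If new phases, shifted peaks or an amorphous halo appear, mill a fresh portion more gently.
5. Measure saturation recovery at logarithmically spaced delays of 0.01–30 s, adding several much longer ones to reveal poorly doped material.
6. Acquire with a recycle delay of 1.3 × T1 and fit the guest peaks.

These settings rest on limited evidence, so steps 4 and 5 will decide whether we proceed. Populations will be checked independently, because unchanged diffraction does not prove that they survived milling.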